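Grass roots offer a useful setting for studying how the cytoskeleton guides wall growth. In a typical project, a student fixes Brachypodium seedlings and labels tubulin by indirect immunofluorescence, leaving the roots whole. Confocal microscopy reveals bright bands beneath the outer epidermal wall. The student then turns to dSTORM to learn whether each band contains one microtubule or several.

The usual first move is to apply 1-10 µg/mL secondary so that every filament is densely sampled. Behind a cell wall, however, the necessary deep illumination excites defocused label, and crowded dyes blink together. The bands may never reconstruct. Instead, maintain roughly 1 µg/mL primary and step the secondary through 0.4, 0.1, 0.04 and 0.02 µg/mL. Retain the most precise preparation whose filaments remain uninterrupted, expecting it near 0.04-0.1 µg/mL. This guidance derives from Arabidopsis and has a mixed record elsewhere, so test it for each species.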